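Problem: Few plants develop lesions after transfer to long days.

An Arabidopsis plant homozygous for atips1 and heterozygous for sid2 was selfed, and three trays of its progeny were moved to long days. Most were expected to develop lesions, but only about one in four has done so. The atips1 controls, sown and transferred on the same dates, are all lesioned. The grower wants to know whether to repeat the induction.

Genotype clean and lesioned plants at SID2 before repeating anything. Although normally recessive, sid2 can prevent atips1 lesions in one copy, giving three clean plants per lesioned plant. Reliable lesions in the controls make failed induction unlikely.

Lesioned plants should have two functional copies, while about two thirds of clean plants should be heterozygous. If so, the induction worked, and future sowings should assume one quarter lesioned. If many clean plants have two functional copies, investigate escapes. Never label a plant a double mutant from its appearance alone.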